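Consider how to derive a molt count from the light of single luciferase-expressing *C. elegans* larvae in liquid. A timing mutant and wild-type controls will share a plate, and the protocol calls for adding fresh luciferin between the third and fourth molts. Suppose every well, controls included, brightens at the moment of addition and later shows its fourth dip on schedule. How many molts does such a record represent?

Light depends on ingested luciferin, and ingestion stops during a molt, so each molt gives a dip. That correspondence breaks down when a rise takes a dip's place, as happens with failed pharyngeal cuticle shedding at the fourth molt of *lin-28; lin-46* double nulls in liquid. Such a trace calls for examining the head.

Here the brightening follows the addition, appears in controls too, and leaves every dip in place. One dip therefore still equals one molt. Mark the addition time, count the dips as usual, and report four molts.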